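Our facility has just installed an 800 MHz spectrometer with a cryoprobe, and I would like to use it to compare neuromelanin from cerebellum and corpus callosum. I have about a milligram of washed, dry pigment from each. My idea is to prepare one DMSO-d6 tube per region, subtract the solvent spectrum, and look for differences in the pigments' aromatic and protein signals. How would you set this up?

Build the comparison around successive extracts of each pellet. So little pigment dissolves that first extracts may differ mainly in loosely associated compounds. A cryoprobe boosts those equally, and solvent subtraction leaves them untouched.

Give each sample 48 hours of very slow stirring in 0.7 mL of DMSO-d6, without sonicating. Spin it down and measure the clear liquid with WATERGATE. You will probably need fewer than the 8,000 scans typical at 400 MHz, so judge by signal-to-noise at 5.1 ppm.

Repeat on both pellets with fresh solvent two or three times, holding the settings constant. Expect the aromatic 7.2 ppm peak and the probable protein peaks at 3.7, 4.6 and 5.5 ppm to disappear. Follow with water-suppressed DOSY (200 ms diffusion time, 2 ms gradients, 32 strengths), questioning anything faster than the 5.1 ppm resonance. Compare only the survivors, after checking them by COSY and HSQC.

This chiefly compares lipids and cannot rank melanin content. The usual solubility figure of about 5% comes from one region, and dolichol may not dominate in corpus callosum, so verify each region's assignments separately.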